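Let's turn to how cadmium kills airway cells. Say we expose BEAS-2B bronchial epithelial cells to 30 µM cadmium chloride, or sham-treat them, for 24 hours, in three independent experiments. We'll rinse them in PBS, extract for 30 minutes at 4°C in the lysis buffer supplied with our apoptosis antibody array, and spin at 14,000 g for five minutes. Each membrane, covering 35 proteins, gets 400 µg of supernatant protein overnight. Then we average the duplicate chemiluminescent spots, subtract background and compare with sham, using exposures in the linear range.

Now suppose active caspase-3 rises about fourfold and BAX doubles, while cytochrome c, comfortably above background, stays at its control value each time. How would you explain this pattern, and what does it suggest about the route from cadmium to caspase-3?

We might be tempted to read unchanged cytochrome c as evidence that cadmium bypasses mitochondria. However, cytochrome c signals by moving into the cytosol, and its total amount need not change. Our detergent lysis opens mitochondria too, so the supernatant pools both compartments, and even extensive release could leave the spot unchanged.

Active caspase-3 supports apoptosis, while increased BAX hints at mitochondrial involvement. To test that route, we would compare cytosolic and mitochondrial cytochrome c after gentle fractionation, and examine caspase-9 and caspase-8 activation. For now, the pattern is fully compatible with BAX-driven cytochrome c release activating caspase-3, but it neither establishes that route nor excludes a death-receptor contribution.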